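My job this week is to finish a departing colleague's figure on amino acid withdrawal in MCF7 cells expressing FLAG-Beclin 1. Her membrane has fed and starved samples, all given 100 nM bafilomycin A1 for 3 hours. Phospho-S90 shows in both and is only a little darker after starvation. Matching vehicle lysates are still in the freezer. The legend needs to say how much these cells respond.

I can't call this a weak response yet. That bafilomycin treatment is enough to raise S90 phosphorylation in full medium, so her membrane has no resting baseline.

The answer is in the freezer. I'll run the vehicle lysates, correct each phospho-band for total Beclin 1, and put their starved-to-fed ratio in the legend. Loading her treated fed sample alongside will show what the inhibitor contributed.

Reactive oxygen species are the likely cause, though that isn't settled. I can test whether an hour of 5 mM N-acetylcysteine beforehand prevents the rise, including an antioxidant-only dish.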